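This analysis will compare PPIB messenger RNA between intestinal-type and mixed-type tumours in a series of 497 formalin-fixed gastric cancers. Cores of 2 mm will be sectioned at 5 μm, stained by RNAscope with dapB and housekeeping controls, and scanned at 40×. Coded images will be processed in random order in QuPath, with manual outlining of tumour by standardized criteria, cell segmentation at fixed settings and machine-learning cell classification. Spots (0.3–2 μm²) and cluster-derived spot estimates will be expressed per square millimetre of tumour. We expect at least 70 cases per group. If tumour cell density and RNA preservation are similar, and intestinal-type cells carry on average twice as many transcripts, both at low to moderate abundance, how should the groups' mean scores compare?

An RNAscope spot forms where paired probes bind an accessible transcript and support amplification. Spots per square millimetre therefore reflect transcripts per cell, cells per area and detection efficiency. With section thickness fixed and cell density and RNA preservation similar, transcript number is the main remaining difference between groups.

Manual outlining could shift a core's score between sessions by including more or less stroma or gland lumen. To erase a twofold difference, however, it would have to halve one group's scores relative to the other's, as would happen if the outlined area were doubled with empty space. Standardized outlines plausibly vary by roughly 10–20%, and coding and random order spread session drift across both groups. With at least 70 cases each, this adds scatter but barely moves the ratio of means.

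Signal could also be hidden when neighbouring spots merge, which would affect the higher-expressing group more. At low to moderate abundance most spots remain separate, and cluster estimates recover much of the rest, so any compression should be slight.

Pigment, precipitate or nonspecific staining could instead add spots. If no PPIB transcripts were present, scores would fall to about the dapB level, and if the groups did not truly differ, their means would be about equal. Even a shared background of a tenth of the mixed-type signal would only reduce the ratio from 2 to about 1.9, and dapB would reveal anything much larger.

The intestinal-type mean should therefore be about twice the mixed-type mean, perhaps marginally less, although individual cases will overlap. The scores will count only a fraction of the transcripts present, but that fraction should be similar in both groups and cancel in the comparison.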